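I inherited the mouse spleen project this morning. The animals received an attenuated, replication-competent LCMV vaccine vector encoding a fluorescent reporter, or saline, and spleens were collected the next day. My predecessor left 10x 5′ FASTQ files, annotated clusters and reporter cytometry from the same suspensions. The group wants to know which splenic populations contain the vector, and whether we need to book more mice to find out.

My first instinct is to order LCMV primers and repeat the experiment, since arenavirus messages have no poly(A) tails. But that would underrate these libraries. Plain oligo-dT in the 5′ kit recovers this vector's RNA, enough to mark roughly a third of cultured human monocytes a day after exposure. What I probably lack is the right reference.

I'll build a mouse reference with five extra annotated genes, using the coding sequences for NP, GP, L, Z and the reporter. I can't carry the culture figure over to a spleen, and performance in vivo is unestablished, so one vaccinated mouse and one saline mouse will serve as my pilot.

Any vector UMI will provisionally count as positive. I want to see a blank saline sample and broad agreement with the cytometry. Dissociation could release viral RNA, which saline controls cannot reveal, so I'll look at the vaccinated sample's empty droplets and lymphocytes before fixing the cutoff.

If that holds up, I'll realign the rest and tabulate positives over total cells by mouse and cluster. I'll revisit primers only if clearly fluorescent populations yield little signal. The mouse booking can wait.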